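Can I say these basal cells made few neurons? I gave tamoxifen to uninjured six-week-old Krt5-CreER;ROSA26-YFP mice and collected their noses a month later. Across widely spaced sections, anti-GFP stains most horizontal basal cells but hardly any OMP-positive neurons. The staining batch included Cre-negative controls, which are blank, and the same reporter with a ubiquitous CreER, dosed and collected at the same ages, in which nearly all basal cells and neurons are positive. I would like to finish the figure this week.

Best answer: Yes, the ordinary reading holds. For each mouse, divide YFP-positive, OMP-positive cells by all OMP-positive cells, and show the labelled fraction of horizontal basal cells alongside it. Conclude that the marked cells contributed few mature neurons during that month without injury.

Dark neurons above bright basal cells can mislead when a reporter fails to recombine or is undetectable in the progeny. For instance, CAG-CAT-EGFP can leave postnatal receptor neurons blank among labelled neighbours under both P0-Cre and Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ reveals a subset. That is why people vary the reporter as well as the driver. Experience is mixed across labs, so you should check how a reporter behaves in your own tissue.

Your ubiquitous CreER animals already provide that check. They show that this allele recombines when tamoxifen is given at six weeks, and that receptor neurons express it detectably at your collection age. Those are the two conditions for believing a negative. Include that panel and finish the figure, with no further crosses.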